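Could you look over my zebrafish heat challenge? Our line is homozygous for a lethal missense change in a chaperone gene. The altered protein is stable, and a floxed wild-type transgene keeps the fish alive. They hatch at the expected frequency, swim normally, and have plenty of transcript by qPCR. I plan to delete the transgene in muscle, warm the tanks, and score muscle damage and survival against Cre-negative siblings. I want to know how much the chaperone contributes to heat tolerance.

Change your control to Cre-negative heterozygous siblings carrying the transgene, because they retain an endogenous wild-type allele. Your rescued homozygotes may be partial loss-of-function mutants. Abundant transcript can yield little protein, the mutant chaperone may compete with it, and heat can demand far more activity than development does. If those fish also succumb, you will underestimate the chaperone's contribution.

Pilot the whole challenge in heterozygous and homozygous carriers, each with and without Cre, using humane endpoints. Accept rescued homozygotes as controls only if their stress signaling, damage, and survival match the heterozygotes'.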